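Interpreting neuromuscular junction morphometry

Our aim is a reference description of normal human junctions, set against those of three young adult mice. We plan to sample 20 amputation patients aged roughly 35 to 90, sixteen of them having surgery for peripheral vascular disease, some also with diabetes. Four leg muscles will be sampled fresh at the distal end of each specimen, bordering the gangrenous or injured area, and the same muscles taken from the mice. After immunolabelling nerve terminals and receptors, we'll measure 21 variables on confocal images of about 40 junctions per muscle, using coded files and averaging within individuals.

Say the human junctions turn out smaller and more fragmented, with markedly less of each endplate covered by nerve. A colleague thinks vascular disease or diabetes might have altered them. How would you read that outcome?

The images report where nerve antigens and acetylcholine receptors remain at the moment of fixation. Coverage falls whenever a terminal withdraws, degenerates or loses its labelling, while the receptor patch persists much longer. Fragmentation can reflect native architecture, but it also follows fibre necrosis, regeneration and reinnervation. Size partly follows fibre calibre and can fall with atrophy.

The sampling site therefore matters greatly. Tissue bordering gangrene at the distal end is among the worst perfused in the limb, and motor terminals can degenerate within hours of severe ischaemia. Diabetic neuropathy is also worst distally. Disease would have to affect a substantial share of junctions to shift individual averages markedly, but that is quite plausible here, with sixteen of twenty donors having vascular disease. The other four are not clean controls if their samples border injury. Fresh collection cannot reverse damage sustained before surgery.

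Age adds a second difference, since middle-aged and elderly people are being compared with young mice. It could contribute to fragmentation, although it is a less compelling explanation for a marked coverage deficit than the local damage.

If healthy human and mouse junctions were identical, this design could still produce smaller, broken-up, poorly covered human endplates. A real species difference may well contribute, particularly to size and shape, but the two causes would be mixed in these measurements.

The colleague's concern holds, and the outcome should not be read as normal human anatomy. The low coverage most likely reflects partial denervation, while size and fragmentation remain provisional species differences. Sampling should move to viable, contractile muscle near the proximal surgical margin, with comparison against donors without vascular disease, diabetes or local injury, and ideally older mice. Paired proximal and distal samples, scored for vacant endplates, axonal sprouting and fibre damage, would show the local effect. Only features persisting in healthy tissue belong in the reference description.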